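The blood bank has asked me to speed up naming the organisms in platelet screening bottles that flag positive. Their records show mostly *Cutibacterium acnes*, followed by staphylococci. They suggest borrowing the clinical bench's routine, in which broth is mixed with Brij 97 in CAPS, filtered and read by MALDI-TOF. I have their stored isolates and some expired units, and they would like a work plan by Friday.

Their commonest organism is one I should expect this preparation to lose. Its thick wall makes *C. acnes* look safe, but the alkaline detergent reportedly breaks it open, and the material escapes during filtration. No later extraction would bring that back. The explanation is poorly documented and other labs' experience varies, so I need to check our isolates.

I will plan on identifying *C. acnes* from anaerobic subculture of untreated broth. Milder lysis or detergent-free differential centrifugation might save time, but either would need validating.

Next I will seed each important species into bottles with platelets, and into bottles with blood as a reference. *Escherichia coli* will be my positive control. I must also confirm that the colonies identify, or I could mistake a library gap for cell loss.

For each bottle, I will combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, pipette twenty times and wait two minutes at room temperature. After filtering and three washes, I will spot in duplicate, add 0.5 µL of formic acid, let it dry and add 1 µL of matrix.

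If a species keeps failing, I will split a suspension free of blood and platelets equally between buffer and saline, filter both and compare spectra. Relative recovery is the number of cells retained after buffer divided by the number retained after saline. I need microscope counts, because plating would miss dead, intact cells that still give spectra. Failure with buffer alone means changing the chemistry, without extending exposure.

For occasional misses, I will look for too little material on the spot, or haemoglobin peaks near 15, 7.5 and 3.7 kDa from inadequate washing.

I will approve species individually against subculture. Every bottle will still be plated, since mixtures usually return only one name.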